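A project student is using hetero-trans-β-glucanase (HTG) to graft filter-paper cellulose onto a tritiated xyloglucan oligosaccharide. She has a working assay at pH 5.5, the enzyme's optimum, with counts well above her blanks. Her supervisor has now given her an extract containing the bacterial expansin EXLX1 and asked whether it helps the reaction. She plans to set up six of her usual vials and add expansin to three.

**1. Why could these six vials mislead her?**

Enhancement can disappear at the enzyme's own optimum. EXLX1 tends to stimulate HTG most near pH 4.5, moderately at 6–6.8 and hardly at all at 5.5, so she could wrongly declare it ineffective.

**2. What should she set up and calculate instead?**

She should run pH 4.5, 5.5, 6.0 and 6.8, each with 0.4 µg expansin per 20 mg paper or matched buffer, at least in triplicate. Storage buffers shift pH, so she should measure it in scaled-up mock mixtures. Incorporation must stay linear with time in every condition. After subtracting inactivated-enzyme blanks, she should report both the ratio and the difference of rates with and without expansin at each pH, because low baselines inflate ratios.

**3. Could she save vials by working only at pH 4.5?**

No, because the evidence is thin and limited to one unpurified protein pair in vitro. Her preparations may respond best elsewhere, and only testing both sides of the optimum will show where.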